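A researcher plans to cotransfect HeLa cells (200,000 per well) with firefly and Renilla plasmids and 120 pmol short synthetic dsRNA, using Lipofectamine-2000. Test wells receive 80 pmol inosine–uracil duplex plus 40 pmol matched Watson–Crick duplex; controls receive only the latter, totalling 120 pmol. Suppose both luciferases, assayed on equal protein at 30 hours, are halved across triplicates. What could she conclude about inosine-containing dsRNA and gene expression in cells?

She could conclude that the inosine–uracil duplex reduces expression of both reporters in HeLa cells by about half, relative to matched Watson–Crick RNA. It acts in trans, and its effect on two unrelated luciferases suggests suppression that does not depend on a particular target sequence.

Could lipid delivery itself explain the drop? Transfection can stress cells and depress expression, but both groups receive the same reagent, the same plasmids and 120 pmol of duplex. That burden is shared, so it does not explain a twofold difference. Assaying equal protein also accounts for differences in the amount of cell material. Whether RNA edited inside the cell reaches levels that do the same is a separate question, and does not undermine this comparison.

The informative difference is the replacement of 80 pmol of ordinary duplex with the inosine-containing version. She should report each luciferase separately per unit of protein, because a firefly-to-Renilla ratio would cancel the shared decrease and hide the effect.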